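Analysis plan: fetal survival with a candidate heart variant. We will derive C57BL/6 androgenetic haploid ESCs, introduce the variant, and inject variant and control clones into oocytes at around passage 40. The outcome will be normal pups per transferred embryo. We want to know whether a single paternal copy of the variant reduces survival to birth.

A survival difference can be assigned to the variant only if the donor clones have comparable paternal imprints. Sibling edited clones can differ severalfold in birth rate, in line with their methylation, which could mimic a harmful allele.

We will first protect the parental line. Continuous serum culture gradually loses H19 and IG-DMR methylation even with a2i/LIF, and outgrowths started serum-free cannot be passaged. Blastocysts will therefore go into DMEM with 15% fetal bovine serum, and cultures will move permanently to serum-free N2B27 after one or two passages. Feeders and a2i/LIF (1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF) will be present throughout, with regular haploid sorting. This maintains both differentially methylated regions to about passage 60.

We will bisulfite-sequence both regions at early banking, about every ten passages, and in each clone after editing. Poorly methylated clones will be replaced before any births are scored.

The variant's effect will be estimated from several highly methylated, passage-matched clones per genotype, with the clone as the unit of replication.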